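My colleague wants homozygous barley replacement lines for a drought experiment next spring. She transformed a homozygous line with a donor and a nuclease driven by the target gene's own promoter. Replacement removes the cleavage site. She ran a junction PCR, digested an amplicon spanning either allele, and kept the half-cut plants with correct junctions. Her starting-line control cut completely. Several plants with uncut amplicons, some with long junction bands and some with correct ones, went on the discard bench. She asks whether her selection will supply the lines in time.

Keeping apparent heterozygotes is the usual choice, but it greatly overestimates heritable replacement. Because her construct contains the target's promoter, donor DNA can recombine into a correct junction and integrate elsewhere. Partial digestion may reflect changes that never reach the germline. She could reach spring without a line.

She should retrieve every fully resistant plant with a junction and test those first. Loss of both sites probably signals strong, early cutting, sometimes with replacement of one allele and mutation of the other. Long junctions belong in this group because true targeting can involve end joining on one side. Her current selections can fill any remaining space.

She should then self each candidate and genotype about twelve offspring, looking for plants that retain the junction, lack the original allele and give only a donor-derived spanning product. Both ends need checking by blotting and long-range PCR.

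This priority has limited support, and end joining alone can produce resistance. She should commit to the drought experiment only after those checks.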